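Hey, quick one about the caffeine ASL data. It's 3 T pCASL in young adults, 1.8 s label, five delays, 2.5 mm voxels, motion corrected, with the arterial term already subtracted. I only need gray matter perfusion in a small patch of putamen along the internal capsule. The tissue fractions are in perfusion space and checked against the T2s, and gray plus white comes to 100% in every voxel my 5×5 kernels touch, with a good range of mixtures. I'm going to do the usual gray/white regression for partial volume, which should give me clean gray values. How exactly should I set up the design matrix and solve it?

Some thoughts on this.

The regression assumes that voxels within a kernel differ only in their tissue proportions, so the question is whether anything else changes across this border. Fluid contamination is excluded by the fractions, arterial signal has been removed, and the T2 check makes misregistration or poor deep gray segmentation unlikely. The good range of mixtures should keep the fit well conditioned.

Gray and white matter do differ in transit time and T1, and caffeine can lengthen transit as well as reduce flow. However, the difference signals still add linearly at each delay, so separating the tissues before kinetic fitting accommodates this. Weak white matter signal mainly adds noise. The remaining concern is that a kernel 12.5 mm wide could include pallidum or caudate, whose perfusion need not match that of putamen.

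For each center voxel, build a 25 by 2 matrix X, with one row per voxel, gray fractions in the first column and white fractions in the second, both scaled from 0 to 1. Leave the columns uncentered and omit the intercept, since they already sum to one and a constant would make the matrix singular. No fluid column is needed. Let y hold the 25 mean control minus label values at one delay. Solve y = Xb by ordinary least squares, giving b = (XᵀX)⁻¹Xᵀy, or simply use numpy.linalg.lstsq. The first coefficient is the pure gray signal assigned to the center voxel.

Repeat for all five delays and for M0, separately for each session. Fit flow and transit time to the five gray coefficients using the gray M0 and gray matter constants, then average over the patch, without dividing by gray fraction again.

The usual regression is very likely to work here, so go ahead, simply dropping any rows that contain gray matter from a neighboring nucleus.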